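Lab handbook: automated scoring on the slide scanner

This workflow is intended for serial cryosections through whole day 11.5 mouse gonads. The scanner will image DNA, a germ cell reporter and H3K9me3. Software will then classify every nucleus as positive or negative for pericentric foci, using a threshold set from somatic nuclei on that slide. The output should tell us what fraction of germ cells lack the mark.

A threshold borrowed from somatic nuclei cannot validate germ cell negatives at this age. Routine fixation makes germ cell H3K9me3 fade or vanish while somatic signal stays normal, so the software would count marked cells as unmarked.

1. Put neighbouring sections on separate slides and remove the embedding medium, so that similar tissue can receive two treatments.
2. Post-fix one set for 30 minutes at 37 °C. This step matters most, because it preserves the signal.
3. Give the other set 10 minutes at room temperature, then stain and scan both identically. Foci found only in the first set expose a preparation artefact.
4. Inspect intensities before classifying. Germ cells really do carry less of the mark, so a somatic threshold may reject real foci.
5. Spread nuclei from fresh gonads and compare mean intensities in germ and somatic DAPI-dense regions. Spreads are more consistent, and extra fixation does not recover every target.
6. Report the mark as present if either preparation reveals it, and as reduced if measured so. Never export a "fraction lost" from routine slides alone.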